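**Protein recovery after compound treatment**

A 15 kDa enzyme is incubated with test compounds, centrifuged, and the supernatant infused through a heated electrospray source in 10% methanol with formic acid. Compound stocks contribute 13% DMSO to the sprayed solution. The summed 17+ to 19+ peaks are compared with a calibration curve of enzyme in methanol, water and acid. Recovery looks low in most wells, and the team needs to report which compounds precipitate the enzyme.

**Likely cause:** The signal may have moved out of the integrated peaks. Although DMSO evaporates slowly, it does not necessarily supercharge proteins. At roughly 5–15% in a heated source, it can lower the charge even of acid-unfolded protein, by two or three charges near 15%. Fixed windows then mimic protein loss.

**Remedy:**

1. Infuse compound-free enzyme in the exact sample solvent, including 13% DMSO, with the final source settings. Record the whole envelope. Expect an average charge around 0.85–0.9 times the DMSO-free value.
2. Select the three adjacent states with the largest summed intensity. Confirm that they include the tallest peak and that moving one charge either way gains nothing.
3. Centre the windows at m/z = M/z + 1.007, where M is the average mass and z the charge.
4. Repeat the calibration in that solvent and remeasure the wells before blaming any compound.
5. Flush, then rerun DMSO-free enzyme to check for carryover.

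Laboratories disagree about this shift, so let your own control confirm or rule it out.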